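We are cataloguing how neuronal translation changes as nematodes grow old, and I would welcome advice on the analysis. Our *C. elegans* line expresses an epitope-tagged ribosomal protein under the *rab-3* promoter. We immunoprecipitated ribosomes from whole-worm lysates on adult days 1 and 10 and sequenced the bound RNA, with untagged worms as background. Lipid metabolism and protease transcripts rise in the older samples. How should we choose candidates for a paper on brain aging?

Normally you would subtract background and call the remaining changes neuronal, but that assumes the same cells carry the tag at both ages. Intestinal expression from *rab-3* can appear at roughly day 5 of adulthood, so your older pulldowns may include gut ribosomes, which untagged controls cannot correct for. Few constructs have been examined, so stain for your tag on days 1, 5 and 10 beside equally old untagged animals. Check whether intestinal markers gain enrichment over input with age, and localize candidates by in situ hybridization in old worms before calling them neuronal.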